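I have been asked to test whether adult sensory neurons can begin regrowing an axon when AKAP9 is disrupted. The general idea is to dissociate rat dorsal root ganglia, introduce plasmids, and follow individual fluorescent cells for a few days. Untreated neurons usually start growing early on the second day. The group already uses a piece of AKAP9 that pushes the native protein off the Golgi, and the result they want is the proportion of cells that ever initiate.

My outcome is something failing to happen, so anything that sickens a neuron will look like success. That rules out the displacing fragment for this recording. It serves for readouts at about 24–36 hours, but longer expression costs too much viability. Merely dropping dead cells could leave me studying weak expressers.

What I need is CRISPR knockout with a fluorescent marker. Introduced before plating, it is quick enough despite the wait for protein turnover. I'll co-deliver BFP-marked Cas9 targeting AKAP9 and membrane GFP, at 0.5–1 µg apiece, alongside a non-targeting guide condition. Then I'll take frames every 10–20 minutes between 24 and 64 hours.

My measure, scored blind for each animal, will be neurons forming a sustained axon divided by viable neurons that started without one. Deaths get their own tally and must match controls.

Support for the timing is limited, so I'll verify AKAP9 loss by staining at 48 hours. Any claim about the Golgi specifically will also need short fragment assays, since knockout removes the protein everywhere.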